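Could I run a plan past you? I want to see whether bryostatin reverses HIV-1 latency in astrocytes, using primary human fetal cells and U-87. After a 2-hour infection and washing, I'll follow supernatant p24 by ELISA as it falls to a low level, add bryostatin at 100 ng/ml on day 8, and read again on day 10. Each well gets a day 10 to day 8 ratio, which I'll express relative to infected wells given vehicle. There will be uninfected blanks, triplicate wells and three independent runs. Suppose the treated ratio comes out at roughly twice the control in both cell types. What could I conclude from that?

Taking each well's ratio handles differences in starting infection, and the vehicle wells cover background drift. Could bryostatin simply be giving you more infected cells? To explain a twofold rise, it would have to drive roughly one whole extra doubling beyond vehicle within 48 hours, and sooner still for the p24 to accumulate. That is implausible for slowly dividing primary astrocytes, and U-87 cells already proliferate with little room to accelerate that much. Bryostatin's activation of PKC and NF-κB, which drives HIV transcription, fits the timing well.

So, if the three runs agree, you could conclude that bryostatin roughly doubles p24 output in both cell types, supporting modest reactivation of latent HIV-1 in these cultures.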